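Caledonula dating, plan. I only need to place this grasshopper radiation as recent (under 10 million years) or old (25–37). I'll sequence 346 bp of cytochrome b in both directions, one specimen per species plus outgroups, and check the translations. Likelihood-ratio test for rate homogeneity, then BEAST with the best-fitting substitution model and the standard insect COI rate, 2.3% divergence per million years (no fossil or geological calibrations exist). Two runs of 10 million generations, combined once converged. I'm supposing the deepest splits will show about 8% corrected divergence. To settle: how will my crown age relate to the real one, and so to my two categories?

I start with where 2.3% comes from: mitochondrial divergence among closely related arthropods that separated within the last few million years. It relies on modest saturation and a broadly comparable substitution rate. At 8% corrected divergence, these grasshoppers are near that range, and the arithmetic gives about 3.5 million years.

Does borrowing the rate for cytochrome b matter? Genes and lineages differ, plausibly twofold, and the homogeneity test cannot check the absolute rate. But reaching 10 million years requires about 0.8% per million years, nearly three times slower, and reaching 25 requires 0.32%, about seven times slower. The latter is implausible for an ordinary insect mitochondrial coding gene.

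Could saturation conceal that much time? At the standard rate, 25 million years means nearly 60% corrected divergence. Even with imperfect correction, I would expect far more than 8% to remain visible. Sampling noise from 346 bp, roughly a quarter to a half of the estimate, cannot bridge that gap either.

Grasshoppers also carry many nuclear mitochondrial copies, which evolve slowly. Clean bidirectional reads and intact translations reduce that risk without eliminating it, but such copies would have to compress all the deepest comparisons severalfold, which seems unlikely.

I would expect a crown age around 3.5 million years, within roughly twofold of the truth and with more uncertainty than a fixed-rate BEAST interval shows. That supports your recent category. Enter 0.0115 substitutions per site per million years, because 2.3% is pairwise, and report the result as the age of the living radiation, whose stem may be older.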